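When the chance of being collected depends on the thing being measured, a sample stops representing its source. Consider heart attack mortality calculated from inpatient records. If people who die just after arrival are billed as outpatients, they vanish from the calculation. Every remaining record can be accurate while the death rate comes out too low.

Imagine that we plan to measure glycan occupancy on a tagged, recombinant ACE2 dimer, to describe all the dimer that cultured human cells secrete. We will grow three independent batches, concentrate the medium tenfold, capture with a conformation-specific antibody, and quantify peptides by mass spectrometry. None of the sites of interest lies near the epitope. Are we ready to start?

Here, being collected depends on folding, which may depend on glycans. The eluate is our inpatient register, and dimers with empty sites may never be entered in it. All three batches could agree and still overstate occupancy.

For this protein, that remains a suspicion. But distance offers no guarantee, since antibody-purified HIV envelope trimer can read around 20 percentage points high far from the epitope. So amend the plan first. Take half of each batch through tag capture and size exclusion, and analyze both halves identically. A gap at any site exceeding batch variation would point to selection. Quote the tag-purified dimer when describing what the cells secrete.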